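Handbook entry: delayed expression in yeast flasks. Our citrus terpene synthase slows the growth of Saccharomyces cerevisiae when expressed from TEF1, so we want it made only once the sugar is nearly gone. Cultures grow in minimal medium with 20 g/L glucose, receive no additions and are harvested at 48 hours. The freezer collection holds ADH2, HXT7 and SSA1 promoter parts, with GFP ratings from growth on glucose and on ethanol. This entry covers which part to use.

1. Make SSA1 the lead candidate and HXT7 the second. Both rise as glucose runs out, but SSA1 peaks near two days and HXT7 near one.
2. Keep ADH2 only as a comparator, whatever its ethanol rating. Cells consuming their own ethanol differ from cells grown on it, and ADH2 can give roughly thirtyfold less expression.
3. Integrate each promoter with GFP and the same terminator at one locus, so that copy number is equal. Include TEF1 and GFP-free controls.
4. Grow them in production medium with 100 mM MES to limit acidification. Sample early, every four hours around glucose exhaustion, and through to harvest. Assay glucose and ethanol, because the timing varies.
5. Immediately measure 5,000 to 10,000 cells by cytometry. Correct mean fluorescence for size and complexity using forward and side scatter: N = FL / sqrt(FSC × SSC). Report 100 × (N / Nref − 1), with Nref from the GFP-free strain.
6. Pick two promoters with low early and high late signal, then compare growth and titre with the synthase. This matters because support for SSA1 is thin and rests on fluorescence.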